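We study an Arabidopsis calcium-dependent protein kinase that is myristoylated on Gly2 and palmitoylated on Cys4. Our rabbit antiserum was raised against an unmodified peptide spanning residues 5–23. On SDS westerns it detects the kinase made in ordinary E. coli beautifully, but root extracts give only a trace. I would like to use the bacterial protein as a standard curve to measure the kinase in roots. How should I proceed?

A band's intensity depends on how well the antibody recognizes that form of the protein, and serum against an unmodified N-terminal peptide can almost miss the myristoylated form. Denaturation, polyclonality and leaving Gly2 out of the peptide do not guarantee recognition. Ordinary E. coli does not myristoylate your standard, so the curve could badly underestimate the root kinase. Your trace might be just an unmodified minority.

This concern rests on one antiserum, and the mechanism is untested, so characterize yours first.

1. Express C-terminally tagged kinase in bacteria with and without N-myristoyltransferase, and purify both preparations.
2. Confirm modification by intact mass. Myristate adds 210 Da, and the modified standard should be essentially fully shifted.
3. Blot dilution series of both with the serum and with an antibody against the tag. Strong tag signal with weak serum signal indicates masking rather than poor loading or transfer.
4. Express tagged wild type, G2A, a Cys4 mutant and the double mutant in plant cells, and probe them the same way. G2A usually abolishes palmitoylation too, so you need this set to separate the effects of the two lipids and the substitutions.
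5. Within the linear range, divide serum signal by reference signal and normalize to the unmodified standard. Call the result r for the fully myristoylated standard and R for a sample. Root kinase has no tag, so use an antibody against a distant epitope as the reference for both roots and standards.

If r is near one and palmitate has no effect, your planned curve is suitable. If r is near zero, the serum reports unmyristoylated kinase, and you must measure the total with the distant antibody. You can estimate the unmodified fraction as (R − r)/(1 − r), but this assumes signals add linearly, so check it with known mixtures. Never interpret a missing band as myristoylation without a positive reference signal.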